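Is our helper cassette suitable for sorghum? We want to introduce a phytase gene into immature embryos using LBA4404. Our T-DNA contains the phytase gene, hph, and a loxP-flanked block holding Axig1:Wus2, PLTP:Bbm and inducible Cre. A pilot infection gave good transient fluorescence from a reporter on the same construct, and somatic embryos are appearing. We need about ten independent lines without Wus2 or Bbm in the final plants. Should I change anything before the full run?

Best answer: Keep the construct and go ahead.

The promoter on Wus2 becomes a concern when the morphogenes and the trait arrive from separate Agrobacterium cultures. The cells you want then contain only the trait, and they depend on WUS protein made by their neighbours. The weak, auxin-inducible Axig1 promoter can yield nothing in that role, so a strong promoter such as PLTP is the better choice.

Your phytase gene and Wus2 are on one T-DNA. A cell that receives it intact makes its own WUS, and Axig1 is sufficient for that job. You will remove the morphogenes afterwards with Cre, so there is no reason to reclone.

Infect and co-cultivate as usual, let somatic embryos develop, induce excision, and regenerate under hygromycin selection. Use PCR to confirm that each plant has the phytase gene and hph but has lost Wus2 and Bbm. Count plants from one embryo as a single event unless their T-DNA junctions differ. Then divide your target of ten by the first batch's rate of clean events per embryo to size the remaining work.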